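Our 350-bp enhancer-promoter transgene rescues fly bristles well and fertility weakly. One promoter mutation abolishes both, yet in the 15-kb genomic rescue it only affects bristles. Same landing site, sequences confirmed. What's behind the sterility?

Most likely the mutation weakens the promoter in both tissues, but the 15-kb fragment has enhancer flanks, an additional gonadal enhancer or an alternative promoter that compensates. Your 350-bp construct barely supports fertility to begin with, so any further loss would cause sterility and make the motif look essential. Use the 15-kb construct to assign motif functions.

Compare gonadal transcript levels from all four transgenes in the null background, matching copy number. Then run 5′ RACE on the mutant genomic rescue. A different start site suggests an alternative promoter, while the usual one favours enhancer compensation. If two copies of the short mutant transgene restore some fertility, that supports a dosage threshold.

To locate the compensating sequence, add back the enhancer's native flanks or regions that are accessible in gonads to the short mutant construct. If gonadal expression looks normal, check mating and sperm transfer or storage, since sensory defects can also cause sterility.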